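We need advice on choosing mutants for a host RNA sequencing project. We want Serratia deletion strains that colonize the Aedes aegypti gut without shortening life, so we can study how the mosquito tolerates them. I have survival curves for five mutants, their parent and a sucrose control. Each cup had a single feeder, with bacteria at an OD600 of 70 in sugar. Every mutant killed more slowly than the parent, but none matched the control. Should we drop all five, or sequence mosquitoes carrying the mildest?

Curves like these arise when one feeder serves as food, inoculum and sole drink. Exposed mosquitoes face both infection and a lack of clean water, while controls face neither. Supplying water may extend median life by only a few days with a parent strain, yet by well over a week with an attenuated one. Your ranking may hold, but you could already have a mutant that meets your criterion. Reanalysis cannot tell you, so repeat the assay before choosing.

1. Divide one cohort among all seven treatments, each in replicate cups with and without water. If that is too many, keep the watered cups.
2. Fit each watered cup with two cotton feeders, one for 10% sucrose with or without bacteria and one for sterile water. Space them to prevent wicking.
3. Leave water in place throughout, replacing it daily. Renew sugar on a common timetable, and give exposed groups no clean sugar.
4. At 24 to 48 hours, plate about six guts per group from spare cups on selective agar, in both conditions. Accept at least four positives in exposed groups and none in controls. Repeat the counts around your intended sequencing day to detect clearance.
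5. For every treatment, compute water effect = median survival with water minus median survival without. Test the strain-by-water interaction in a survival model accounting for cup and cohort, and present each condition separately.
6. Read survival alongside load. Excess deaths despite water are unlikely to be thirst alone. Rescue at a similar load suggests water stress, while rescue at a lower load may reflect reduced exposure or clearance.
7. Choose mutants that stay in the gut and give survival close to controls when water is present. Provide water in the sequencing experiment too.

The rough sizes above rest on limited evidence and may shift with colony, humidity and feeding schedule, so decide from your own paired cups.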